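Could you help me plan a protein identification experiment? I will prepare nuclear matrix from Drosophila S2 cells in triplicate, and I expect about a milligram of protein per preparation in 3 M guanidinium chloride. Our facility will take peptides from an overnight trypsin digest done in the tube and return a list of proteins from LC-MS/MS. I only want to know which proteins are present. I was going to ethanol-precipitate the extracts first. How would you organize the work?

Keep the precipitation. Cleanup is dispensable when plentiful fly nuclear matrix extracts at about 3 M are headed for a Laemmli gel and qualitative in-gel proteomics. In that setting you can match the salt, load directly, and flush the wells early in the run. Your digestion takes place in solution, so there is no gel to separate the protein from the guanidinium, and 3 M inhibits trypsin. You need to remove or dilute it before the enzyme goes in.

1. Take the same amount of protein from each preparation, such as 100 μg, and store the remainder.
2. Add nine volumes of cold ethanol, mix, and leave at −20 °C for at least an hour.
3. Spin at about 15,000 × g for 15 minutes in the cold and remove the supernatant. Wash with cold 90% ethanol to clear residual salt, then spin again.
4. Air-dry briefly, since overdried pellets are hard to dissolve. Redissolve in fresh 8 M urea with 50 mM ammonium bicarbonate, without heating.
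5. Reduce with 5 mM DTT for 30 minutes, then alkylate with 15 mM iodoacetamide for 30 minutes in the dark at room temperature.
6. Dilute with 50 mM ammonium bicarbonate until the urea is below 1 M. Add one part trypsin to 50 parts protein by mass, and digest overnight at 37 °C.
7. Acidify, desalt on C18, and submit the peptides in the form your facility requests.

Diluting the original extract well below 1 M guanidinium is another ordinary route, although it leaves you with a larger digest volume. You have ample protein and only need identifications, so there is no reason to change your plan. Precipitate all three preparations in the same way and go ahead with the digest.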